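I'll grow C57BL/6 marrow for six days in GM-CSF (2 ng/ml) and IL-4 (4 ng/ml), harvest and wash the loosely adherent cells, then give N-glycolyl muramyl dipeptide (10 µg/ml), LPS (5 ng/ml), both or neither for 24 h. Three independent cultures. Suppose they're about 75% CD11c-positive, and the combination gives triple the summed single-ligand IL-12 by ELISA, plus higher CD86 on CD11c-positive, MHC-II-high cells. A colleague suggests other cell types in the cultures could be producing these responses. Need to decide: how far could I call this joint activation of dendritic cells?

The obvious reading is that NOD2 and TLR4 stimulation cooperate to activate the dendritic cells, with IL-12 well above additive and a maturation marker rising alongside it.

Could other cells account for this? CD86 is measured on CD11c-positive, MHC-II-high cells, so CD11c-negative contaminants cannot supply that signal. The ELISA does pool everything. However, the negative quarter is typically mostly granulocytes and immature myeloid cells, which are poor IL-12 producers beside activated dendritic cells. To supply the excess alone, they would have to make two-thirds of the total, roughly six times as much per cell as the CD11c-positive majority. That is implausible. GM-CSF cultures also contain CD11c-positive macrophage-like cells that may contribute, but IL-4 and harvesting the loosely adherent fraction both favour dendritic cells, and every treatment starts with the same mixture.

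The obvious reading holds. If the pattern is consistent across the three cultures, I can report that the ligands jointly activate bone-marrow-derived dendritic cells, with synergistic IL-12 secretion by the cultures and increased CD86 on the gated cells.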